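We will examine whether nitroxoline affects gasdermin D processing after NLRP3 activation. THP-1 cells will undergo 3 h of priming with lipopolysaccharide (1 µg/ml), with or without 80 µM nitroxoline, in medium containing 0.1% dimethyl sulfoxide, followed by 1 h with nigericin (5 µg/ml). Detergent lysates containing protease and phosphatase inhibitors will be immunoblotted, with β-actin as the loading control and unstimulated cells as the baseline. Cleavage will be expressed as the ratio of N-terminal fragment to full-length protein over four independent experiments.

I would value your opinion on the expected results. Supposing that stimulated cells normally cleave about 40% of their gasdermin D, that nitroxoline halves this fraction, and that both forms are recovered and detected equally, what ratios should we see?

I start with what the blot measures, which is antibody binding to full-length gasdermin D at about 53 kDa and to its N-terminal fragment at about 31 kDa. Each cleaved molecule yields one fragment and removes one full-length molecule. With equal recovery and detection, the ratio is therefore the cleaved fraction divided by the uncleaved fraction, and actin cancels out.

Could something else lower that ratio? I think of dimethyl sulfoxide, which can suppress NLRP3 activation, but generally at percent-level concentrations, roughly ten or more times the amount used here. More decisively, the medium contains 0.1% with or without nitroxoline, so any small solvent effect is shared. If nitroxoline did nothing, I would see the same ratio in both stimulated groups.

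I also wonder about pyroptotic cells releasing protein into the medium, which could distort a lysate-only measurement. The supposition of equal recovery sets that aside for this calculation, although blotting the supernatants would be a sensible way to check it in practice.

So I expect 40/60, or about 0.67, in stimulated cells and 20/80, or 0.25, with nitroxoline, while unstimulated cells should be near zero. Halving cleavage lowers the ratio about 2.7-fold, to 37.5% of the stimulated value, because the fragment halves while the full-length band rises by a third. To recover the cleaved fraction, I would divide each ratio by one plus that ratio, which returns 40% and 20%. Since the drug is present during priming, this result would show reduced gasdermin D processing without distinguishing an effect on priming from one on inflammasome activation.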